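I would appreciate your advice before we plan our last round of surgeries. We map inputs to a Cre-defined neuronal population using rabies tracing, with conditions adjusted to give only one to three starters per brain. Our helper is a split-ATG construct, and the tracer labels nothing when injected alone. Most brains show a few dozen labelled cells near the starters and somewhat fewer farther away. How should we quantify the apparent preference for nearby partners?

Spend those surgeries on several animals receiving both helper and tracer, but no Cre. Your tracer-only test checks pseudotyping. It cannot reveal helper-derived TVA leak, which persists with split-ATG constructs and lets tracer into untagged neighbours. These false inputs could produce your entire local excess.

1. Reproduce your batches, doses, coordinates, sampling and survival time. Background builds up, so do not collect controls early.
2. Tally their local cells (B), check that distant areas are clear, and compare spatial spread between groups.
3. From experimental local counts without starters (L) and distant counts (D), compute (mean L − mean B)/mean D. Resample animals in both groups for an interval, without taking logs.
4. See whether (L − Bmax)/D still exceeds one in each brain, where Bmax is the largest control count. This is a stress test, since background could occasionally be higher.
5. Include brains whose L does not exceed Bmax, stating that their local label cannot be distinguished from background.

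Publish the control counts beside the raw and corrected values, and claim a local preference among labelled cells only if it withstands subtraction.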